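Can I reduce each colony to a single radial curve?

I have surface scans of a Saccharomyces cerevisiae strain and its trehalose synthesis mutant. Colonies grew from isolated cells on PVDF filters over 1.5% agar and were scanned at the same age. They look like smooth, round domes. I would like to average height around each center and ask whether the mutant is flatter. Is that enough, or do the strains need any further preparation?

Yes, that is enough. Extra strain construction matters when the cells are flagellated, as in motile E. coli. Those can travel over a filter even on hard agar, distorting the colonies, so shape assays use a fliC deletion background. Your organism is budding yeast, which has no flagella and cannot swim, so there is no such movement to remove. Find each center, confirm that the profile is similar in different directions, and average in rings. Then compare height, width and local slope across independent cultures of the strains you already have.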